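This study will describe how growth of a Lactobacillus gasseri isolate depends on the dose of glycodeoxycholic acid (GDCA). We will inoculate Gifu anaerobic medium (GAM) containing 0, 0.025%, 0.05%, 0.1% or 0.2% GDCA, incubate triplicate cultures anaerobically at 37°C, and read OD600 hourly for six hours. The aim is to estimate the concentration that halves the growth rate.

Only doses at which the broth stays liquid will enter the curve. There is anecdotal evidence that GAM gradually solidifies with 0.1% GDCA, and readings from a setting culture could distort the estimate.

We will therefore first prepare every planned dose, with and without cells at assay density, and tilt the tubes hourly for six hours under assay conditions. This includes 0.05%, which is workable for Lactobacillus paragasseri JCM 5343 but cannot be assumed to suit our isolate or reagent lot. In the main run, cultures must still flow and pipette normally at the final reading. We will also record precipitate, which adds to OD600.

Each growth rate will be the slope of log blank-corrected OD600 during exponential growth. If the fluid doses bracket a halving of the control rate, we will estimate that concentration. If inhibition requires doses that thicken, we will not extrapolate. We will instead report a minimum inhibitory concentration on MRS agar with 0.1%, 0.25%, 0.5% and 0.75% GDCA, scored beside a growing bile-free control after five anaerobic days at 37°C.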